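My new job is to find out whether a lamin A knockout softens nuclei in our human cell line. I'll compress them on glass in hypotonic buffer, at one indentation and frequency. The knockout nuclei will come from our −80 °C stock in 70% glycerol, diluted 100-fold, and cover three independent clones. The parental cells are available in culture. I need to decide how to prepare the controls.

Everyone will ask whether a difference is just one clone's quirk, but three independent clones should answer that.

What gives me pause is that one side of the comparison comes out of storage while the other could come straight from the source. I can make their present surroundings identical without making their pasts identical. If the past leaves a mark, my analysis will count it as biology.

In this case there is a known mark. Nuclei frozen in that much glycerol can remain about a quarter narrower and a third lower after going back into their buffer. The mechanism is unknown, and I can't count on a long soak to fix it. Smaller nuclei tend to give higher apparent moduli, and shrinkage on this scale might double the value, though that is an extrapolation. Against fresh controls, a knockout that really halves stiffness could look as if it did nothing. Normal-looking curves wouldn't reassure me, since the softer, more viscous response at shallow indentation survives freezing.

So the controls must share the knockouts' storage history. I'll isolate parental nuclei, freeze them in the same medium, match the storage time as closely as I can, and use the same dilution and delay after thawing. I'll keep part of that preparation fresh and measure at least 20 nuclei each way, to learn what storage does in our line. Every nucleus gets its own width and height in the contact model. Then I'll plot modulus against size, and judge the knockout only against the thawed parental nuclei.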